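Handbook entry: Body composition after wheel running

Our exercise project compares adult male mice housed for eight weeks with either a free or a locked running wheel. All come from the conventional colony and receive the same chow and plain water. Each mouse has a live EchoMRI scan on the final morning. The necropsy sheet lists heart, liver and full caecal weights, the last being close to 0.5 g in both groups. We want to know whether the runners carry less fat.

1. Check colonisation status and caecal weights. A greatly enlarged caecum, as in germ-free mice, can be scored partly and unpredictably as fat. Neither correcting body weight nor rescanning without the organ repairs that, so such comparisons need blindly dissected fat depots. Here both groups have normal caeca of similar size, and the concern does not apply.
2. Use the live EchoMRI fat mass as the primary outcome. It measures the whole animal, and there is no caecal difference to bias the comparison.
3. Confirm that the routine calibration passed and that both groups were scanned at a similar time of day. This keeps instrument drift and recent feeding from being confused with exercise.
4. Plot fat in grams for every mouse, so that recording mistakes show up before analysis.
5. Report the difference between group means with its confidence interval. If you need to allow for size, fit fat mass = intercept + group effect + slope × lean mass. The group effect then compares runners and controls of equal lean mass.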